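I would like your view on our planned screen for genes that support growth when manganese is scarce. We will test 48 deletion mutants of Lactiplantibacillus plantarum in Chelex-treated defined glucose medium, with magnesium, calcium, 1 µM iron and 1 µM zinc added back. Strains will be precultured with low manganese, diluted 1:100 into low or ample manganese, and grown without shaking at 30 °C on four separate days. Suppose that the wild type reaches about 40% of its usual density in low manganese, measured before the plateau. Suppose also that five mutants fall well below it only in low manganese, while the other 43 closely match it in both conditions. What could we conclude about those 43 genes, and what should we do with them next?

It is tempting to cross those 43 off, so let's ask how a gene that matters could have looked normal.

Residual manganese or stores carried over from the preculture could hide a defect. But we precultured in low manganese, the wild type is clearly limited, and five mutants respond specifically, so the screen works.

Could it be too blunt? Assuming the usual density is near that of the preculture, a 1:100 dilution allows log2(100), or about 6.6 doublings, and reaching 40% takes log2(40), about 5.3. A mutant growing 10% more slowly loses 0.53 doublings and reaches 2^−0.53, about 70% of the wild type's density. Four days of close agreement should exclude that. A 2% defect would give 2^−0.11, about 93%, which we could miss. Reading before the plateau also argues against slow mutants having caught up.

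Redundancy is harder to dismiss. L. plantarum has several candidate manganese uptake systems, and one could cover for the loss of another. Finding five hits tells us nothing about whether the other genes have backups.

Still, that only limits our wording, since a single-deletion screen asks whether each gene is needed on its own.

Could the iron we supplied have covered for a missing gene? In a bacterium that swaps iron and manganese between its enzymes, we would have to take that seriously. But L. plantarum is a textbook case of life with essentially no iron requirement. It accumulates very little and builds its metal economy around manganese, so we have no good reason to think our supplement relieved the shortage.

We can therefore conclude that none of the 43 is individually required, within our resolution, for growth at this degree of manganese limitation in this medium. Let's record their growth relative to wild type and put them aside without another round.

Our next experiment is to complement the five sensitive mutants and retest them at both manganese levels, expecting the returned gene to remove the defect. I'm confident in that allocation of effort, because the limitation was real, the assay detected specific defects, and the negatives held on four separate days.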